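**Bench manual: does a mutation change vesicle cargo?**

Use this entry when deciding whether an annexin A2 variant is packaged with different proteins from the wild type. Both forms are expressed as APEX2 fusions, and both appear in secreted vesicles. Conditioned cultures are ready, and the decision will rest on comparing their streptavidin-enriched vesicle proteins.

Most people would first pipette the reagents into the cultures. That can label only the cells, making both vesicle samples look misleadingly alike.

1. Withdraw and clear the medium, concentrate it tenfold and polymer-precipitate the vesicles first, because concentrating after the reaction rescues nothing.
2. Expose each unlysed pellet to 500 µM biotin-phenol (30 minutes), then 1 mM H2O2 (one minute), and quench. Intact vesicles keep their cargo beside the enzyme.
3. Compare variants only once each shows a smear above its own peroxide-free pellet, since this approach has not been validated across fusions.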